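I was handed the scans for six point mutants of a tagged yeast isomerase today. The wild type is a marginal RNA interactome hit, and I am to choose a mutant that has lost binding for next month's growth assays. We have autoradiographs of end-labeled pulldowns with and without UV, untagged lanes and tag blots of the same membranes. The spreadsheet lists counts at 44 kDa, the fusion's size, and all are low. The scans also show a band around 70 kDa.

These counts arise when kinase labels RNA stubs on whichever protein forms crosslinked, so a rare, slower form could hold the binding I am ranking. Before calling 70 kDa contamination, I will overlay the tag blots, check UV and tag dependence, and score each matching species as background-corrected counts over its own unsaturated tag signal. Presence without UV would not prove that it existed in cells. I need lysate incubations with and without protease inhibitors to exclude cleavage, especially for anything running fast. Nor can I call a blank 44 kDa band nonbinding, since its RNA may label poorly.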